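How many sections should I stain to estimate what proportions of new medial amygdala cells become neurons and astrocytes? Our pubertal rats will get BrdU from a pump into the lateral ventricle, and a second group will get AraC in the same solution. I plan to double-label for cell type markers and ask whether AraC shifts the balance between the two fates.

Your proportions come from whichever cells take up BrdU, and ventricular infusion labels few or none in lateral rat brain regions. Extra sections will not repair that denominator. Give all groups systemic BrdU throughout treatment. Your comparison has another problem, because ventricular AraC leaves medial amygdala counts about unchanged. Using injected BrdU, compare a few AraC and vehicle rats on your intended regimen, with a periventricular region as a positive control. Choose the section number from those counts, and keep the AraC comparison only if the amygdala count itself falls.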